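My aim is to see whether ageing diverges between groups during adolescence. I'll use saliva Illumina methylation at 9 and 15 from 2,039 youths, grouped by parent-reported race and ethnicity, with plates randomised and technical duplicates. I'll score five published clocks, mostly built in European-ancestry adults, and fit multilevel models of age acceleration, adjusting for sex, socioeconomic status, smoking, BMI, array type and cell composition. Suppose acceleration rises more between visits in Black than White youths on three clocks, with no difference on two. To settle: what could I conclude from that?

I could conclude that epigenetic age acceleration in saliva rose more between 9 and 15 in Black than White youths on three of five clocks, after the stated adjustments. That supports divergence during adolescence in what those clocks measure.

The clocks' mostly European training samples make ancestry bias worth weighing. Variants under probes, or variants that influence nearby methylation, can shift a score. However, each child has the same genotype at both visits, so a fixed shift drops out of the change. It would matter much more for a group comparison at a single age. To create this result, the bias would have to grow over the six years, for instance through ancestry-dependent rates of change at clock sites, and push the same way on three clocks. That is possible, but it is a much narrower explanation than a simple offset, and nothing here points to it. Randomised plates and adjustment for array and cell composition also address the main technical sources of apparent change.

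The two null results don't cancel the others, because clocks use different sites and were trained on different targets. I'll report all five group-by-visit estimates with intervals, noting that the clocks are correlated and aren't independent replications. The finding concerns change in these markers among socially defined groups. It doesn't identify a cause or measure the consequences for later health.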